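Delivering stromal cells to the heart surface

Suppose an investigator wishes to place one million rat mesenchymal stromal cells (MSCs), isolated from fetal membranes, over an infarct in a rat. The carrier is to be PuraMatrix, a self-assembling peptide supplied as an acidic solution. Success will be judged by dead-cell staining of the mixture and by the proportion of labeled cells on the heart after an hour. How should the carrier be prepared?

Use the peptide unneutralized, at a final concentration of 0.8–1.0%, and add the cells just before application. Although the mixture has a pH of 4–5, the cells survive in it for an hour as well as they do in saline.

The instinct to correct the pH is harmful here, for neutralization with NaOH increases death of these cells within ten minutes. Compact aggregates form and may be responsible, although pockets of base or shear during pipetting could also explain the injury.

A neutral gel that has been sonicated and centrifuged avoids this early death and even clings to a tilted plate. On a beating heart, however, it almost disappears within an hour. Since the preparations differ in several ways, this loss need not be due to pH itself. Acidic gel stays in place and can be expected to retain nearly all the cells at one hour, against about a third after injection into the muscle.

Concentration also matters. Weak gels run, while 1.2% peptide or more lowers viability within ten minutes. The following procedure gives 80 µL at 0.8%, enough for one heart.

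1. Sonicate acidic 2.5% stock to make it less viscous. A 1% stock is too dilute for equal mixing with cells.
2. Measure out 26 µL, calculated as 80 × 0.8 ÷ 2.5 and rounded.
3. Add 14 µL of 57% (w/v) sucrose, which gives 10% in the finished coating.
4. Suspend the million cells in 40 µL Hanks' balanced salt solution.
5. Expose the heart, then gently pipette the two portions together. The salt starts gelation.
6. Spread the mixture over the infarct one drop at a time.

A different cell type, formulation or organ, or a hold beyond an hour, calls for fresh checks of survival against saline and retention on living tissue. For the experiment described, the investigator should use the acidic recipe as written.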